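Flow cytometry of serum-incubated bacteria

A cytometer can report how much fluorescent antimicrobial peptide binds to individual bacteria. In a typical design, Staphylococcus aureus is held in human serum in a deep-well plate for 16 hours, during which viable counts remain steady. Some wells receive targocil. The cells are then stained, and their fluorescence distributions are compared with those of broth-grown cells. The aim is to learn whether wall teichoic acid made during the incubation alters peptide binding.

Overlapping histograms from treated and untreated wells are informative only if the treatment changed the wall. Targocil inhibits export and is potent in broth, yet resting cells in serum can still gain D-alanylated teichoic acid at 128 µg/ml. Tarocin A1 and tunicamycin, which act on the first enzyme, TarO, can prevent that gain. The difference is unexplained and documented in just one strain background, so each new system requires chemical verification.

Pair the cytometry wells with cultures large enough for extraction, all using one serum batch. Include untreated serum, targocil, tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml, together with an exponential broth reference. Keep each drug present throughout and confirm survival by colony counts. From equal numbers of cells, measure polymer on an alcian blue-stained native gel and D-alanine by enzymatic assay.

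Express each result as (inhibitor − broth)/(serum − broth). One means the whole increase remains, and zero means it was prevented, with older polymer still present. Interpret fluorescence only for treatments near zero. Require both TarO inhibitors to agree, and measure peptidoglycan, since tunicamycin can affect its synthesis too.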